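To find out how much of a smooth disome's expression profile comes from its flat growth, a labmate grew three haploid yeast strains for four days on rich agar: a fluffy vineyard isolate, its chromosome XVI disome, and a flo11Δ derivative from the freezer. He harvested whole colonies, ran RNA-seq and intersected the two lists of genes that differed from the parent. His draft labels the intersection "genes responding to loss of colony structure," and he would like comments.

Overlapping lists like these can arise because both strains are short of Flo11, one through deletion and the other through repression. Removing this adhesin shifts many transcripts, even those of its regulators TEC1 and MGA1, possibly through feedback. Yet a colony can go flat with very few expression changes. For now, his label should read "changes reproduced by deleting FLO11."

To answer his question, he needs a flat strain that still expresses FLO11. I would delete CIS3 in the vineyard parent, keep two independent isolates, and check that they are smooth with FLO11 RNA largely intact. That outcome is not assured across backgrounds, so he may need another structural gene.

He should then sequence all the strains together, normalize without chromosome XVI, and subtract one from that chromosome's log2 fold changes in the disome. After plotting each deletion against the disome, he should compare the sizes of the strongest responses, since overall correlations can look alike for very different controls. The quietest equally smooth mutant gives his best estimate of what structure contributes.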